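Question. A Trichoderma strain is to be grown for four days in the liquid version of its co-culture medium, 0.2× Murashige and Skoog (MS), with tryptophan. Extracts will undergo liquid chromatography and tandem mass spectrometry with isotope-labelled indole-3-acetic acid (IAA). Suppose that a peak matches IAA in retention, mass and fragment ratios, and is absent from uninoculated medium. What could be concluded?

Model answer. A compound is being identified from a peak in a complex mixture. That misleads when identity rests on one property that several compounds share. On silica plates, another Trichoderma metabolite can travel with IAA, suggesting production where none is detectable. Such spots need confirmation by colour, tryptophan response and extract activity.

Here, however, mass and fragmentation supply evidence independent of mobility, and are the accepted means of identifying IAA. Known producers can also yield no detectable IAA in dilute MS while still stimulating roots, so a rich-broth result would not transfer, but this measurement uses the plant medium itself.

Accept the identification and quantify the peak against the labelled standard as usual. Report that this strain produces IAA in tryptophan-supplemented 0.2× MS.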